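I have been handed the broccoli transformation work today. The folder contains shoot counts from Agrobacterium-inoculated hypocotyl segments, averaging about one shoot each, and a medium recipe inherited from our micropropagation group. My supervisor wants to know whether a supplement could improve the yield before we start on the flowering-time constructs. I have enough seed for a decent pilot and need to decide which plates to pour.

My pilot has to begin at sowing. Infection depresses regeneration, and in Chinese cabbage tenoxicam helps when given during germination, but not later. If I only added it alongside the bacteria, I could wrongly reject it. I will try 50 µM separately during germination, co-cultivation and shoot induction, comparing shoots per inoculated segment with solvent controls. It does not work in every Brassica, so broccoli needs its own answer. I will also test higher NAA levels on infected segments at constant cytokinin, since the inherited recipe may supply too little.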